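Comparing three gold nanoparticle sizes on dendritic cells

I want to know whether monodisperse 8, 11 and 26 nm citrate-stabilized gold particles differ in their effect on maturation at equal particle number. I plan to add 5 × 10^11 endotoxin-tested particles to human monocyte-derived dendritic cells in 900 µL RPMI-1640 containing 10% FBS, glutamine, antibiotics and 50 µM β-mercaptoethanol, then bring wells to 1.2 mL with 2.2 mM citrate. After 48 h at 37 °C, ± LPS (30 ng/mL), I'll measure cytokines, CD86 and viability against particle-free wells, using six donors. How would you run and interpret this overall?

The comparison depends first on whether the particles stay dispersed. Citrate-coated gold aggregates in physiological salt, and extensive clumping would erase the intended size differences. Here, however, it enters medium already containing 10% FBS, whose proteins rapidly coat and generally stabilize it. The largest particles present about 10 cm² per well, requiring roughly a few micrograms of protein, while milligrams are available. Mercaptoethanol can bind gold, but at 50 µM it is unlikely to defeat that protection. Predominantly dispersed, protein-coated particles are the reasonable expectation.

Equal number also means unequal material. The 8, 11 and 26 nm doses contain roughly 3, 7 and 90 µg of gold, with about a tenfold range in surface area. This does not undermine a question posed at equal number, but a stronger 26 nm effect would not establish greater potency per unit mass.

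The plan can run as written. Add particles to complete medium with prompt mixing, and give particle-free wells the same 300 µL of citrate vehicle. A cell-free absorbance spectrum at the start and at 48 h can document dispersion: a shift of a few nanometres fits protein coating, whereas a broad long-wavelength shoulder indicates aggregation. Within each donor, compare particles with vehicle to assess maturation, and particles plus LPS with LPS alone to assess modulation, then compare those effects across sizes. With viability preserved, differences in CD86 and cytokines can be read as size-dependent effects at equal added particle number.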